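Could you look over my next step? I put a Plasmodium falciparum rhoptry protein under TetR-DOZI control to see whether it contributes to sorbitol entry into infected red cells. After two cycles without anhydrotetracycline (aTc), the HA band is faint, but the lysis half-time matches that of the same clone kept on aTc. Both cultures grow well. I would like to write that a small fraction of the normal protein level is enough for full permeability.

That claim needs the unmodified parent. Your clone may already transport poorly on aTc, despite growing well, because of its tag or incomplete translation. A defect shared by both cultures cancels when you compare them.

Run stage-matched parent and clone, each with and without aTc, taking permeability as 1/half-time. First divide the clone's +aTc value by the parent's, then divide the clone's −aTc value by its +aTc value. Give confidence intervals. If the first ratio is low, write that the line is impaired and that further depletion had no detectable effect.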